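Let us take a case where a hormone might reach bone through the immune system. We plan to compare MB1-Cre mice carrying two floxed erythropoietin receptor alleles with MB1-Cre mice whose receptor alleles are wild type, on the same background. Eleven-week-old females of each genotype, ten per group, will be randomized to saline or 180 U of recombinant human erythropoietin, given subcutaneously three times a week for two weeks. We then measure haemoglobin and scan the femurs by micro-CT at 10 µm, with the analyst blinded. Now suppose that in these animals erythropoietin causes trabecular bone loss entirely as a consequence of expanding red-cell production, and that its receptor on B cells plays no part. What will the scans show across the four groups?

Micro-CT responds to mineralized tissue, whichever cells caused it to change, so the question is whether anything besides B-cell receptor signalling could separate your genotypes.

The most relevant possibility is deletion of the receptor in erythroid progenitors. That would blunt red-cell expansion, spare bone and mimic a B-cell mechanism. However, MB1-Cre is largely restricted to the B lineage, and deletion would have to be extensive to matter, because erythropoietin would preferentially expand the progenitors that kept their receptor. Your haemoglobin measurements would also expose a substantially weakened response. A second possibility is an effect of the Cre insertion, which disrupts one copy of Cd79a. Both genotypes carry it, and each has its own saline group, so it should not create a difference in the treatment response.

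Could the scans miss the loss altogether? In a mouse of roughly 20 g, 180 U is about 9,000 U/kg per injection, a very strong erythropoietic stimulus, and two weeks is long enough for mouse trabecular bone to respond. Trabeculae are roughly 40 to 50 µm thick, so 10 µm voxels are adequate for bone volume fraction, and the expanded marrow is far too weakly attenuating to be counted as bone.

Under your supposition, the two saline groups should look alike, and both erythropoietin groups should lose a similar amount of trabecular bone, alongside similar rises in haemoglobin. Expect lower bone volume fraction, probably with fewer and more widely spaced trabeculae. You would see a treatment effect with no meaningful genotype-by-treatment interaction, meaning that deleting the receptor from B cells gives no protection.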